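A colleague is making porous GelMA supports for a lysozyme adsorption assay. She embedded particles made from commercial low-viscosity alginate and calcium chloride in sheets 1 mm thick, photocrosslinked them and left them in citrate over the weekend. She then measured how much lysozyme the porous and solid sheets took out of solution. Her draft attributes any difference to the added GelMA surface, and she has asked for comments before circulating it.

That interpretation requires the alginate to be gone, since this negatively charged polymer can itself bind lysozyme. Citrate only releases its calcium. Commercial chains, which can be around 170 kDa even in low-viscosity grades, may remain for days, probably because the GelMA mesh obstructs them.

I recommend remaking the supports with chains near 16 kDa, which can escape thin gels in two days. Keep a covered 20 mg/mL alginate solution stirring at 80 °C for three days. Dialyze it against water at a 3.5 kDa cutoff, freeze-dry it and prepare fresh particles. Leach the cured sheets in PBS containing 55 mM sodium citrate for 48 hours at 37 °C, then rinse.

This treatment has a mixed record across laboratories and rests on imaging of small discs, so she should test her own sheets. She can use fluorescein-labeled alginate, with an undegraded control, and compare the interiors before and after leaching, extending the wash if signal remains. Even without visible signal, her draft should acknowledge that trace alginate could contribute to binding.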